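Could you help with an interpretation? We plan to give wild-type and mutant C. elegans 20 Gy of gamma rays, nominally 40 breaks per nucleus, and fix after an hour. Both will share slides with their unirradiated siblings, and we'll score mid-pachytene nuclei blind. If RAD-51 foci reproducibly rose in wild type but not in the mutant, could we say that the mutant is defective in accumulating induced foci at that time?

Your nominal 40 is carried over from other systems, and such figures mislead when a conclusion depends on their holding in yours. Wild-type nuclei can gain only about 0.7 foci per Gy, a third of the nominal yield, for reasons still unknown. Judged against 40, even normal worms could look defective. Anyone needing a particular count should start from about 12 at 10 Gy and 25 at 30 Gy, and check locally, as reports conflict.

But 40 never enters your inference. You compare two observed responses, and your wild type already checks that the dose induces foci. You're also well short of 60 Gy, where their positions change. Run it as planned, and draw that conclusion if only the wild type responds.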